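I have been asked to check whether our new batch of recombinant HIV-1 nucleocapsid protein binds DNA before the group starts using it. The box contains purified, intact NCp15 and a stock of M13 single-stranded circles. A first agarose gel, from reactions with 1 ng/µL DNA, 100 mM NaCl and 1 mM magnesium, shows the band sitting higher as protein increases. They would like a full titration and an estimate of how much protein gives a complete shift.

Can I take upward movement as my measure of binding? With mature NCp7 I could not. On dilute circles with magnesium, near-saturating NCp7 draws each strand into a particle small enough to overtake free DNA. But this batch is the precursor NCp15, which coats the circles and retards them. The ordinary reading fits, so I will do an ordinary retardation assay.

First I need the amounts. DNA at 1 ng/µL is about 3 µM in nucleotides. Protein at 0, 0.05, 0.1, 0.2, 0.3, 0.4 and 0.6 µM will give me a free-DNA reference and a range from one protein per 60 nucleotides to one per five. I will write down both concentrations and ratios so that someone else can repeat the series.

Next come the reactions. I will keep the salt and magnesium from the first gel, buffer at pH 7.4, and give every tube the same volume of protein storage buffer. All tubes get 30 minutes at 37 °C.

Then I will load a 25 cm, 1% agarose gel in 0.5× TBE, with DNA alone at both edges so that an uneven run cannot pass for a shift. It can go at 3 V/cm for 17–18 hours, and I will stain it afterwards.

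For scoring, I will first note any linear DNA in the control lanes, since I do not want to call that a complex. In each protein lane I will measure how far the circle band lags behind its free position. A slower band counts as binding. Any trailing smear or material in the wells gets a separate note as probable aggregate.

Finally, I will plot the lag against protein concentration and repeat the series with fresh dilutions. The lowest concentration at which the lag levels off is the figure I will give the group, together with the DNA concentration and buffer.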